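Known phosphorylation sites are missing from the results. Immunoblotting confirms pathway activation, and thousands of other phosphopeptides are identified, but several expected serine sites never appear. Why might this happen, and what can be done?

Most likely, those sites lie on peptides that your digest makes hard to detect. An antibody can pick out one scarce site, whereas even a deep phosphoproteome misses many. Thousands of other identifications suggest that the general workflow is fine.

Start by digesting the proteins in silico, allowing for missed cleavages, since phosphorylation can hinder nearby trypsin cleavage. Then consider these causes:

- The peptides are unsuitable. If they fall outside roughly 7 to 30 residues, use Glu-C or chymotrypsin, whichever gives better predicted peptides. Basic kinase motifs often yield short, hydrophilic fragments that wash off C18.
- They are too scarce to be selected. If the predicted peptides look reasonable, target them by PRM, or add high-pH fractionation for broader coverage.
- They were identified but filtered out. Check the unfiltered results for ambiguous localization to neighboring serines, and allow two or three missed cleavages. Search by sequence, because antibody site numbering may refer to another isoform or species.

The most informative next experiment is PRM on your most strongly stimulated sample, with heavy synthetic phosphopeptides added before enrichment. Seeing only the heavy form points to low abundance or poor digestion, while losing a standard that works by direct injection points to enrichment or cleanup.

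If the sites remain undetectable, immunoprecipitate the protein from a few milligrams of lysate, with phosphatase inhibitors, before digestion.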